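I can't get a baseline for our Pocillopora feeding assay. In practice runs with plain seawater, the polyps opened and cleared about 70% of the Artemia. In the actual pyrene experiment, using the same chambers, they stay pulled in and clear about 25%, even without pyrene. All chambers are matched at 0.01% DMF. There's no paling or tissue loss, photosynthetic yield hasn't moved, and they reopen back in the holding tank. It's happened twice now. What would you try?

I'd suspect the DMF, which your practice runs lacked. Even below 0.01%, it can make Montipora digitata eject mesenterial filaments (digestive threads) while colour, tissue and photosynthesis stay normal. Your retraction may be similar stress, but that needs checking.

1. Compare plain seawater with 0.01% and 0.0005% DMF from a fresh bottle, using clean glassware and four to six fragments each. Match the experiment's duration, flow and time since feeding. Score retraction and filament ejection under a stereomicroscope before adding Artemia.
2. If only DMF groups react, avoid solvent by dosing from pyrene-loaded silicone. Failing that, reduce it or test DMSO the same way.
3. Include plain seawater in the used chambers. Closure only there suggests pyrene or detergent residue, so solvent-rinse the glass and replace the tubing.
4. If everything closes, check oxygen and flow, and lengthen acclimation.

Restart once controls clear close to 70% without extra filament ejection, and keep a seawater control in every run.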